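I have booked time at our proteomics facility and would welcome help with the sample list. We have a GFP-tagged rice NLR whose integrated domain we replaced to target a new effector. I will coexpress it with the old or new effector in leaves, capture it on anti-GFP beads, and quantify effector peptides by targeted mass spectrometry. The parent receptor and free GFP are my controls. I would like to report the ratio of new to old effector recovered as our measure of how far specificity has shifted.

The most valuable addition is a bait with the integrated domain cut out. The spectrometer measures whatever reaches the beads, including effector held by the unchanged body of the receptor or by a bridging protein. You could recover plenty of old effector from a chimera that responds only to the new one, and subtracting free GFP would not correct your ratio. I would proceed as follows.

1. Before the first run, fuse the regions flanking the domain and give this construct the same GFP tag.
2. Blot trial extracts to confirm that the baits accumulate and to match the effectors. If one dominates, reduce its inoculum, for example from OD600 0.6 to 0.06. Keep the deletion even after balancing.
3. Process parent, chimera, deletion and free GFP with each effector in the same batch, giving eight combinations per biological replicate. For each effector, compare recovery per unit of captured bait.
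4. Set up parallel leaf patches with the helper NLR and score cell death. This is your measure of specificity. Omit the helper in one control and the effector in another, and change helper allele if the chimera fires spontaneously.
5. Purify the replacement domain and measure its binding to each effector by calorimetry.
6. Add a chimera sample with a stable protein that you have verified does not bind the domain in vitro. Mutating a few interface residues does not guarantee this.
7. Read the results together. Old-effector peptides above background with the deletion, without binding to the new domain or activation of the chimera, indicate a nonproductive contact elsewhere. New-effector enrichment gained with the swap, plus binding and death, supports recognition.

Little is known about the strength of such contacts or how many receptors have them, so your own deletion samples must be the guide. Avoid treating their signal as an exact amount to subtract, since the inserted domain could still contribute weakly.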